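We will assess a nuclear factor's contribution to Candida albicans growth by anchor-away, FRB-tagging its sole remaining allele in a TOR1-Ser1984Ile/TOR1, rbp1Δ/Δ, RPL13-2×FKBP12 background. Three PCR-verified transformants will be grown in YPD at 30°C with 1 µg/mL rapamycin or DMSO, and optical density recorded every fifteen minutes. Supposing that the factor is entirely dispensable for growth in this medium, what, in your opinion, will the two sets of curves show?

I'll start by following the rapamycin, since it is an antifungal and could stop growth regardless of the tagged factor. Once inside the cell, it needs an FKBP to inhibit Tor1. The native one, Rbp1, is gone, but the FKBP12 on Rpl13 supplies a new receptor, so I can't rely on that deletion alone. Some of this drug-loaded anchor might reach the wild-type Tor1. However, Ser1984Ile disrupts the drug-binding site on the other allele's product, and this resistance is dominant. To change the answer, the resistant kinase would have to be insufficient for growth, whereas one functional copy should be enough in YPD. Any residual effect should be small.

Next, the drug-loaded anchor captures the FRB-tagged factor, and ribosomal subunits leaving the nucleus carry it into the cytoplasm. Whether some factor stays behind hardly matters, because it is dispensable. Could its arrival burden the ribosomes, or could it drag an essential partner along? Ribosomes number roughly a hundred thousand or more per cell, against perhaps hundreds to thousands of copies of a typical nuclear factor, so only around a percent or less would carry cargo. Removing an essential partner would require a stable association that captures most of its pool, and nothing here suggests that.

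Finally, growth becomes biomass, which the reader records as scattered light. With TOR signalling maintained at 30°C, I see no reason for a drug-specific change in cell shape or clumping, and any cost of the tags is shared by both cultures.

I therefore expect the rapamycin and DMSO curves to be essentially superimposed for all three transformants, with similar lag, exponential growth rate and final density.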